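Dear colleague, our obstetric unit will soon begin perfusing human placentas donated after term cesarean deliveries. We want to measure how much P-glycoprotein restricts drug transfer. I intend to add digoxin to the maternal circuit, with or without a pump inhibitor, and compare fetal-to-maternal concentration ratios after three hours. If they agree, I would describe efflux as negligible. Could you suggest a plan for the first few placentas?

Your conclusion would rest on an unchanged digoxin ratio. In late-pregnant FVB mice, that ratio barely responds to P-glycoprotein deletion, though digoxin's maternal brain ratio rises about fortyfold and paclitaxel's fetal ratio several-fold. If this extends to people, which remains unresolved, you would overlook real efflux.

Spend those placentas validating the probe, comparing full inhibition with vehicle at matched gestational ages. If digoxin stays flat, try paclitaxel first, without counting on a mouse-sized signal, since term human placenta contains far less P-glycoprotein. Adopt a probe only after inhibition demonstrably raises its transfer in your circuit.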